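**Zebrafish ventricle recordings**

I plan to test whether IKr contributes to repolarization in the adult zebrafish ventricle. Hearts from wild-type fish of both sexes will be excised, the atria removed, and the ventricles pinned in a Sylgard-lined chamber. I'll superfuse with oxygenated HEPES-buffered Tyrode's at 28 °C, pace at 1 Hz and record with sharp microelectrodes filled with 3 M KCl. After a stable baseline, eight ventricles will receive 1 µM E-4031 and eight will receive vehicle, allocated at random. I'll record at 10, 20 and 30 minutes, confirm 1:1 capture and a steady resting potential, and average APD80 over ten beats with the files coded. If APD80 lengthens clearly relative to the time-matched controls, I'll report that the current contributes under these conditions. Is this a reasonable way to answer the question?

E-4031 is best characterised as a blocker of mammalian ERG channels, so I first want to know whether the fish ventricle offers an equivalent target. Zebrafish cardiac IKr is carried mainly by a different member of the same gene family, but the drug-binding residues in the pore are conserved. The ventricular action potential also has a real plateau, which gives the channels time to open and admit the blocker. At 1 µM, I would expect substantial and reasonably selective block.

Drug access is my next concern, because the tissue is superfused. The ventricle is only about a millimetre across, however, and the electrode samples cells near its surface. Thirty minutes of exposure with regular pacing should be enough for block to develop. The same small size makes oxygenated Tyrode's adequate, and 28 °C is physiological for this animal. Any gradual rundown should appear in the time-matched vehicle group.

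Rate could mislead, since IKr block can slow the native pacemaker, and slower beating itself lengthens the action potential. Removing the atria and pacing deals with that. Although 1 Hz is below the usual adult heart rate, it leaves room for a baseline action potential of roughly a few hundred milliseconds to lengthen considerably. Escape beats or very prolonged responses could still disrupt the rhythm, but confirming 1:1 capture would expose them.

Finally, contraction can dislodge a sharp electrode, and a damaged cell can give a distorted APD80. Pinning and the resting potential check address this, and poor impalements are unlikely to produce consistent prolongation in the drug group alone. I see no need for a motion uncoupler.

I would go ahead as planned. I am confident that clear prolongation relative to vehicle, with capture and resting potential maintained, would support a contribution of IKr to ventricular repolarization under these conditions. The risk that another current or an artefact explains such a result seems low, and your proposed wording matches what the experiment can show.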